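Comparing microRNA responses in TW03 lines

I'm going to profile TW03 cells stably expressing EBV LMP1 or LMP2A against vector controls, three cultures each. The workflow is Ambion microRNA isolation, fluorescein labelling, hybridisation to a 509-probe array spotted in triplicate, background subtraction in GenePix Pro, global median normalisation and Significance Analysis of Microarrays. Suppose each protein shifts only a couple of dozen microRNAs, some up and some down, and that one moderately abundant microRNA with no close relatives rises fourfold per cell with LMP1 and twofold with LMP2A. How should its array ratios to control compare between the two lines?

What a spot reports is the fluorescein-labelled RNA bound to its probe, scaled to the array's median. I first wonder about labelling and hybridisation efficiency, which vary considerably between sequences. Here I am comparing the same sequence across samples, so those factors largely cancel.

Could something else supply the signal? If this microRNA were absent, I would expect a spot near background, since it has no close relatives to cross-hybridise and precursors are usually minor. Moderate abundance should put it well above that floor and below saturation. Even residual background equal to the true control signal would only compress fourfold and twofold to 2.5-fold and 1.5-fold, preserving the order.

Normalisation would mislead me if either protein shifted microRNAs broadly, and erasing the difference would take a twofold relative error between the lines. A couple of dozen changes in both directions among 509 probes should barely move the median. Many probes may be near background, so I would calculate it from reliably detected spots. An unchanged microRNA should then give a ratio near one.

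I expect the microRNA to read as increased in both lines and more strongly with LMP1, at roughly fourfold over control against twofold with LMP2A, or about 2 and 1 in log2 units. Both ratios may be somewhat compressed, but the LMP1 ratio should remain clearly larger, approaching twice the LMP2A ratio.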